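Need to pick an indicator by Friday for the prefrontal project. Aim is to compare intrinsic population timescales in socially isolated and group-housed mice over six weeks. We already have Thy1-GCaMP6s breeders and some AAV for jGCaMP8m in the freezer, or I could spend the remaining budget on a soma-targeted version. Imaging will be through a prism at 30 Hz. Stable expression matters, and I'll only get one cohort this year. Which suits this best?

I'd use the jGCaMP8m you already have, provided a titre and expression history for that batch are available or you can spare a couple of pilot mice. Its faster decay makes it better suited to intrinsic timescales, which are often a few hundred milliseconds. GCaMP6s decays over a second or more, which can swamp a modest group difference.

The main risk is expression rising over six weeks, which can slow the signal and mimic a longer timescale. I'd manage that as follows:

1. Check the construct's promoter and that it isn't Cre-dependent, and use one batch for every mouse.
2. Start at roughly 1 to 3 × 10¹² genome copies per mL, with 200 to 300 nL per site, near the prism's imaging face. Pilot two dilutions before committing the cohort, ideally following them for the full duration.
3. Allow about four weeks for expression and prism recovery, then record a baseline before randomising to housing, if your isolation age permits.
4. Interleave the groups and track resting brightness, nuclear filling and isolated transient decay. Set exclusion rules beforehand.
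5. Record at least 15 to 20 minutes per session, and monitor movement and pupil size, because isolation may change arousal. Estimate timescales from both neuropil-corrected and deconvolved traces, and compare animals while accounting for shared cages. Timescales from summed activity can come out too short when few cells are imaged, so refit on random subsets and, if cell count matters, compare mice and sessions at one common count where the estimates level off.

A soma-targeted jGCaMP8 is better if dense labelling causes substantial neuropil contamination, which can dominate population correlations. However, an untested batch adds delivery time and uncertainty, so I'd spend the money only if you can pilot it.

Thy1-GCaMP6s is the fallback if the virus proves unstable or you cannot validate it in time. It offers steadier expression, but check prefrontal labelling in your particular line and expect to resolve mainly slow dynamics.

Before Friday, ask whoever last used that AAV for images taken around ten weeks after injection, since that is how long yours needs to stay healthy.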